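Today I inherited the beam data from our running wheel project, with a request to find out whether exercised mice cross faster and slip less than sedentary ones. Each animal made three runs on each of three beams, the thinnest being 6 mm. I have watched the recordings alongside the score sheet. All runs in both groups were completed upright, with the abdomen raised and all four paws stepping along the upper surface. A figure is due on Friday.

Times would be suspect if some mice had crawled, because crawling can match walking for speed and conceal poor coordination. That varies between labs, and I would check it by timing both styles on one beam. These mice, however, walked every run to the end, so their times and slips are directly comparable. I will average each measure per mouse and beam, compare the exercised and sedentary groups with a correction for the three beams, and draw the figure as requested.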